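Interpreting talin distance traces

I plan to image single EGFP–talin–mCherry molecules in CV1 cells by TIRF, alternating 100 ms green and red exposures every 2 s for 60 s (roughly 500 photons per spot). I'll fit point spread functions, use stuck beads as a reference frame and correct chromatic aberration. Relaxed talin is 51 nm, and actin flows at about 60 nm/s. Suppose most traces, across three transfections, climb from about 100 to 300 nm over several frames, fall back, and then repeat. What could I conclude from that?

Let's put the 200 nm swing beside the things that could fake it, beginning with localisation noise. A spot with a standard deviation of about 130 nm and 500 photons gives roughly 6 nm precision ideally, or perhaps 15 to 25 nm with cellular background. Combining two colours, we get roughly 20 to 35 nm on the separation. Noise would need to be several times larger to produce these excursions, and it would give erratic jumps instead of repeated climbs over consecutive frames.

Next we have the delay between colours. With back-to-back 100 ms exposures, a molecule travelling at the full actin speed moves only about 6 nm between them. Even a one-second delay adds just 60 nm, so motion between exposures cannot supply the swing.

Do the photons last? Thirty frames require about 15,000 detected photons per fluorophore, which is demanding, especially for mCherry. Many traces will end early, but bleaching of an isolated molecule removes its spot and doesn't generate cycles. We should simply stop each trace at the first bleaching step.

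The sizes and rates also fit together. Actin moves 120 nm per frame, so it could deliver 200 nm in a little over 3 s. A climb over three to five frames is roughly 20 to 35 nm/s, as we might expect with some slippage. Reaching 300 nm takes about six times the relaxed length, but talin's roughly 2,500 residues would span around 900 nm fully unfolded, so opening some rod bundles is enough.

We can therefore conclude that individual talins undergo repeated extension and relaxation in these cells, on a scale that implies rod unfolding. The distances are in-plane projections, and the 2 s sampling may miss the speed of recoil. Gripping and slipping on flowing actin is the likeliest explanation, although assigning the force to myosin would take an inhibitor experiment.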